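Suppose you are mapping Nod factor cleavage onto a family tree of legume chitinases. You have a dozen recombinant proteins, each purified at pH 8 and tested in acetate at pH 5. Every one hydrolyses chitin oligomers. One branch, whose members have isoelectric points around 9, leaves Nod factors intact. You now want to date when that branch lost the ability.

You could be dating a loss that never happened. Such treatment can hide Nod factor cleavage while sparing chitin hydrolysis. So extract those proteins again at pH 7.5. Immediately after elution, add an equal volume of glycerol and neutralise to pH 7.0 with acetate buffer. Assay them fresh in phosphate at pH 7.0, diluting the imidazole strongly instead of dialysing. Make all these changes, because we don't know which one counts. The evidence comes from one enzyme, so let your own retest decide how each tip of the tree is scored.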